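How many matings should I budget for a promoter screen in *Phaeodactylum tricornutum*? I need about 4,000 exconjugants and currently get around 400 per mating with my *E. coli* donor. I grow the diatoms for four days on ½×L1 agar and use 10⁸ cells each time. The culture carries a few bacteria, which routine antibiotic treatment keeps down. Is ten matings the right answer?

Colony counts reflect how the recipients were grown, so your 400 describes cells raised on plain agar. Before budgeting, add 5% LB (50 mL per litre of finished medium) to the four-day growth plates. Expect roughly twice the harvest and, separately, twice the exconjugants per 10⁸ cells. About five matings might then suffice.

Your few resident bacteria are no reason to withhold LB, although you should look for overgrowth under the microscope. The evidence is limited, so pilot both media at equal cell numbers, then divide 4,000 by the better yield.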